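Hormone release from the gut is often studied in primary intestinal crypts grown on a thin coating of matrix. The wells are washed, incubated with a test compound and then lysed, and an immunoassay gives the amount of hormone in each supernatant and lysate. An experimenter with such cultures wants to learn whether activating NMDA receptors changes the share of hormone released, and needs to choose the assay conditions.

Start with what is collected. If a well holds total hormone T and releases a fraction f, the supernatant contains S = fT. If a fraction a of the crypts remains for lysis, the lysate contains L = a(1 − f)T. Therefore:

Reported secretion = 100S/(S + L) = 100f/[f + a(1 − f)].

This equals true secretion only when a = 1. Losing half the lysate makes 5% read as about 9.5%.

The buffer must therefore preserve attachment. Omitting Mg²⁺ unblocks NMDA receptors, but established crypts can then lift rapidly, even with calcium present and even though GLUTag cells tolerate the omission. The probable cause is that integrins need Mg²⁺ to bind matrix.

It follows that washes and stimulations should contain 1.2 mM Mg²⁺ by default. Evidence for detachment is limited and no safe threshold is known, so pilot 1.2, 0.6, 0.3 and 0.1 mM through the whole procedure before reducing it. Count the same fields before and afterwards, and stimulate at the lowest level that preserves attachment, LDH leakage, basal release and the forskolin/IBMX response at their 1.2 mM values. Residual block means that a negative result cannot exclude functional receptors.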